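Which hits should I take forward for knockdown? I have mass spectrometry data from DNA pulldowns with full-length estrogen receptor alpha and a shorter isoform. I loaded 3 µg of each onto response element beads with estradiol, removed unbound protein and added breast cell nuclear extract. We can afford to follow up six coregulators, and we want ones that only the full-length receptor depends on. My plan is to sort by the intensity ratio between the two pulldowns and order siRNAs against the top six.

Before ordering, find out whether 3 µg suits both receptors, because your whole ranking depends on it. Coactivator recovery can pass through a maximum as bait increases. If the short form is beyond its maximum, shared partners will look specific to the full-length form, and you could spend all six knockdowns on them. This can happen with DNA capacity to spare and with free receptor cleared beforehand. Dividing by bait intensity won't repair it, since recruitment per receptor also changes with dose.

Support for this effect is limited and it may not apply to your pair, but a few blots will check it.

1. Keep the template, extract, estradiol, volume, timing and washes exactly as they will be for proteomics.
2. Choose a coactivator established for both forms, ideally one you would not shortlist.
3. Perform complete pulldowns with each receptor, halving from 4 µg down to around 0.06 µg. Include a no-bait sample.
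4. Probe for that coactivator, another known one, an epitope present in both receptors, and a receptor-independent DNA-binding protein to control for loading.
5. Give each receptor the lowest dose at which the first coactivator approaches its best recovery over no bait. Check the other coactivator there, and add doses if the best lane is an outermost one. Similar DNA binders may need several-fold different amounts.
6. Make three independent pulldowns at the selected doses, compare them on one gel, and submit them for mass spectrometry.
7. Tabulate each hit's absolute intensity and (intensity − no-bait intensity) / receptor recovered after washing. Quantify the receptors using shared peptides.

Now shortlist proteins that favor the full-length form by both measures and still do so at the doses on either side. These values do not establish affinity or functional dependence. Check recruitment in cells, for instance by chromatin immunoprecipitation, and use your knockdowns on the candidates that hold up.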